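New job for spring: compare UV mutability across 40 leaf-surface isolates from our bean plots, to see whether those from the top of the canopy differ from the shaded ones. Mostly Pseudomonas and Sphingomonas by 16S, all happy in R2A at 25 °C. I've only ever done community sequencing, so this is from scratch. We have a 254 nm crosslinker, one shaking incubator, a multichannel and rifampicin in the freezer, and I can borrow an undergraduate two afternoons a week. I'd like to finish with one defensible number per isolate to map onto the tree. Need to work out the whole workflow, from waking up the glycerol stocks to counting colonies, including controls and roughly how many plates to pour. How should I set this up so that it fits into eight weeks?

I'd measure UV-induced rifampicin-resistant mutants per viable cell at one low dose, subtracting untreated frequencies and averaging three independent runs.

Spend weeks 1 and 2 streaking stocks on R2A, checking rifampicin sensitivity (50 to 100 µg/ml) and piloting 2, 5, 10, 20 and 100 J/m² on six isolates spanning both genera and canopy positions. Choose a dose giving clear induction with good survival in the sensitive ones, since heavy killing can hide mutability and fake a canopy difference.

In weeks 3 to 7, run two batches of twelve weekly, mixing canopy positions and genera and adding a reference strain. Wash cultures into saline at OD600 0.2, irradiate 5 ml lid off, and spot dilutions for survival. Regrow treated and untreated portions tenfold diluted, in foil, to saturation. Spread concentrated cells on two rifampicin plates each, spot titres, and count after three to five days.

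Pour about 1,200 plates, and keep week 8 for repeats. Treat negatives as inconclusive until retested, lower if heavily killed, higher if unharmed. Compare canopy positions within genera, reporting dose and survival alongside.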